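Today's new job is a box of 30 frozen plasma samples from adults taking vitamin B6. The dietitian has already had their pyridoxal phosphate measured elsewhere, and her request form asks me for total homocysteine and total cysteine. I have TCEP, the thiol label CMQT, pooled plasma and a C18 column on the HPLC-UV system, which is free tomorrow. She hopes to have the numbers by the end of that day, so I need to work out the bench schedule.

Most people would reduce, label, precipitate and inject straight away. Before I settle on that, I should think about whether anything here reacts late.

Plasma, vitamin B6 and CMQT together remind me of HPPTCA, the ring compound that cysteine forms with pyridoxal phosphate. When that is the analyte, a quick injection misses most of it. Unused CMQT captures it only after the acid goes in, and its peak takes around five hours at room temperature to level out.

But the form lists just two total aminothiols. Once reduced, both are labelled within minutes at pH 7.4. HPPTCA gives its own earlier peak, and the cysteine peak hardly shifts as that one develops. The ordinary schedule is therefore right, and I will follow it.

1. I will mix 50 µL of each plasma with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M TCEP, giving the reduction 15 minutes.
2. I will pipette in 10 µL of 0.1 M CMQT and give the labelling five minutes.
3. I will precipitate with 10 µL of 3 M perchloric acid and go directly to the centrifuge for ten minutes at 12,000 × g and 4 °C.
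4. I will run the supernatants on C18 in 0.1 M trichloroacetic acid, pH 1.7, raising acetonitrile from 11% to 40% over eight minutes and detecting at 355 nm.
5. I will read peak heights against identically prepared pooled plasma spiked with homocysteine and cysteine, after subtracting the pool's own signal.
6. I will check percentage recovery as 100 × (spiked result − unspiked result) / added concentration.

If an early peak grows over the course of the sequence, that alone is no reason to repeat anything, since I am not quantifying it. The first vial can go on as soon as it is spun, and she should have her results tomorrow.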